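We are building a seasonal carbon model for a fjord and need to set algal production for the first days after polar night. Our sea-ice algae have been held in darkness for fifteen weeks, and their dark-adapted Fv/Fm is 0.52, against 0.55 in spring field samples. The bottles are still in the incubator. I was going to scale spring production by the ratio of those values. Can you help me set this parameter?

First establish that the stored cells transport electrons. Fv/Fm can stay at field levels after transport becomes undetectable, so your scaling could predict nearly full production from inactive algae. Run rapid light curves, increasing irradiance E every 20 seconds to saturation, with rETR = 0.5 × E × (Fm′ − F)/Fm′. Verify the instrument using filtrate and active cells. Measurable transport still needs calibration against carbon uptake. If there is none, start production near zero and estimate any recovery from curves over a week or more in light. Your present data establish only persistent variable fluorescence.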